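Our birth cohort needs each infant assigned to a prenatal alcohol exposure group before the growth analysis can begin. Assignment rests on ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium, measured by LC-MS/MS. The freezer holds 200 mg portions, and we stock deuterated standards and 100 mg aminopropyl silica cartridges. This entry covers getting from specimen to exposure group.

Reliable groups require clean peaks. Methanol with 5% ammonium hydroxide or formic acid releases meconium interferences too, so elute in stages with fresh solutions.

1. Homogenize with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Less acetonitrile costs recovery.
2. Condition with 1 mL each of methanol and 1% aqueous formic acid. Load, wash with 1 mL methanol and vacuum-dry for 3 minutes.
3. Collect EtS with 1 mL of 5:95 ammonium hydroxide (25% stock)/**acetonitrile**. This solvent leaves EtG and interferences bound.
4. Only then, wash with 1 mL of **1% formic acid in methanol**, which removes interferences without stripping EtG. Follow with 1 mL methanol, discard both and dry for 3 minutes.
5. Collect EtG with 1 mL of **3% formic acid in methanol**.
6. Evaporate separately under nitrogen at 50 °C, because wet mixing forms signal-suppressing ammonium formate. Combine in 100 µL of 0.1% aqueous formic acid.
7. Assign groups using matrix-matched calibration, since matrix effects can persist.

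Validation is narrow, so assay every fraction from spiked meconium whenever the sorbent changes.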